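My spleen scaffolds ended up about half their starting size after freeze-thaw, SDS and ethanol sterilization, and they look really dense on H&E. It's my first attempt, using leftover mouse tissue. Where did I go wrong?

My best bet is that the scaffolds collapsed as the cells came out, and the ethanol then shrank them further. Mouse spleen is mostly cells on a very delicate reticular mesh, so it loses considerable size even when you do everything right.

If they shrank during SDS, support the tissue and treat it more gently. Try one freeze-thaw, rinse out the blood, then use 0.1% SDS with slow rocking, changing it until the tissue is translucent, roughly one to two days for 2 mm slices. Follow with 1% Triton X-100 for an hour, a rinse, DNase at about 50 U/mL with magnesium and calcium, and two days of PBS changes. Perfusion holds whole spleens open better, but needs intact vessels and fiddly cannulation.

If they shrank in ethanol, dehydration is the cause. Swap it for 0.1% peracetic acid for one to two hours, followed by thorough sterile PBS washes. Keep the scaffolds submerged and move them with a spoon, since draining or blotting flattens them.

The density could also come from histology or trapped debris. Paraffin processing shrinks empty matrix considerably, so compare it with a cryosection after 30% sucrose and OCT. On your existing H&E, tightly packed pink fibers without nuclei suggest collapse, whereas purple smears or nuclei mean incomplete clearing. Spleen releases a lot of sticky DNA, so confirm with DAPI, and use thinner pieces and more DNase if it's positive.

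The quickest check is to soak a remaining scaffold in PBS overnight. If it swells back, ethanol contributed and the batch may be usable, though failure to recover doesn't clear the ethanol. Next time, photograph pieces in liquid beside a ruler after every step, and leave one out of sterilization.

If gentle SDS still collapses them, try 1% Triton with 0.1% ammonium hydroxide instead. Include a fresh spleen too, since leftovers may have degraded before freezing, and judge success by open pores and DNA removal more than size.

If the mice were newborns, the matrix may be too weak even for gentle treatment. Try bracing fresh tissue with the crosslinker EDC (5 mM in 0.1 M MES, pH 4.7, for 5 minutes, then rinse) before any freezing or detergent. That's unproven in spleen, so check pores and cell removal against uncrosslinked pieces.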